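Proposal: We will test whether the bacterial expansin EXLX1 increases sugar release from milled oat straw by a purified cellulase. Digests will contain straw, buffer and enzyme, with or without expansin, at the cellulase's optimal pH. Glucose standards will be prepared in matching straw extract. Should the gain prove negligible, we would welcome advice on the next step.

Review: Interference by straw compounds in the sugar measurement is the usual objection, but the matched standards allow for it. My concern is that a setting selected for maximum rate is being used to detect a difference between treatments. These aims can favour different settings, so a negligible gain could lead the applicants to abandon a useful additive.

With another enzyme, hetero-trans-β-glucanase, EXLX1 gives no significant stimulation on cellulose at the enzyme's optimum of pH 5.5, although it helps strongly at 4.5 and moderately at 6–6.8. Nobody knows why, and a cellulase may differ.

I recommend triplicate digests with and without expansin at those four pH values and the cellulase's optimum. Choose the largest reproducible ratio of blank-corrected yields, provided both are well above background. Include bovine serum albumin in both arms, at about 25 times the expansin's mass. Albumin alone sometimes reproduces expansin's apparent benefit to cellulases, so credit only a gain that survives it.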